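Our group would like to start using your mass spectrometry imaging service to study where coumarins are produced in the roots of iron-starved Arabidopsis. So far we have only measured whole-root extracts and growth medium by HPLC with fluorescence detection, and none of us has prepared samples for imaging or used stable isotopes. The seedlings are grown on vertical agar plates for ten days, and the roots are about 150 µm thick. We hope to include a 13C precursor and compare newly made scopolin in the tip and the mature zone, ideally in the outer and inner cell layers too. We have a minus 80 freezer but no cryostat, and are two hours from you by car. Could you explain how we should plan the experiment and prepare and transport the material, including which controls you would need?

We suggest bringing live seedlings for an unlabeled pilot first. Tip versus mature zone is realistic, but separating cell layers requires cross sections and roughly 5 to 10 µm pixels, where sensitivity may be limiting.

1. Agree on a date and sectioning arrangements with us before sowing. Allow about 20 seedlings per condition across at least three plates, and confirm scopolin induction by HPLC.

2. Drive the plates over upright in an insulated box at growth temperature, for embedding and freezing on arrival. Alternatively, freeze segments in 2% carboxymethylcellulose, mark their orientation, store at minus 80 and transport on dry ice. Avoid OCT and fixatives, which interfere with imaging.

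3. After the pilot, transfer intact seedlings to matching medium with ring-13C6 phenylalanine, starting at 100 µM for 2, 6 and 24 hours, and cut only at harvest. Choose the earliest time giving clear labeling by LC-MS, since fluorescence cannot distinguish isotopes.

4. Include unlabeled roots, iron-sufficient roots, the coumarin-deficient f6'h1 mutant, blank embedding medium and a scopolin standard. Freeze matching tip and mature segments for LC-MS confirmation, including how much labeled phenylalanine reached each.

Coumarins move, so labeled scopolin shows where new material accumulates. To establish where it is made, compare the earliest labeling with F6'H1 expression. Feeding separated root zones can help, but cut pieces may lose their coumarins and falsely appear inactive, so compare their unlabeled scopolin before and after incubation. Photograph spare plates under 365 nm light too, as the fluorescence will help us choose where to section.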